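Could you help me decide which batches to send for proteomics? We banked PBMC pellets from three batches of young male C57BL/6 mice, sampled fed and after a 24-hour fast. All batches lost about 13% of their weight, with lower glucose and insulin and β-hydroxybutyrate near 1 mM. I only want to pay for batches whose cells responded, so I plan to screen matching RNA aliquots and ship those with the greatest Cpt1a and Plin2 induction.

Select batches in which Srebf1, Insig1 and Scd1 fall relative to the fed samples. These genes report the SREBP-1 repression that follows declining insulin.

Your proposed screen could discard every good batch. PPARα targets rise in fasted human PBMCs, but in mice at 24 hours, expect lower Plin2 and no clear induction of Cpt1a or Slc25a20.

Reports from different labs conflict, so check the replacement panel on a few aliquots first. Then, given your metabolic readings, ship each batch whose group fold changes are below one for all three genes.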